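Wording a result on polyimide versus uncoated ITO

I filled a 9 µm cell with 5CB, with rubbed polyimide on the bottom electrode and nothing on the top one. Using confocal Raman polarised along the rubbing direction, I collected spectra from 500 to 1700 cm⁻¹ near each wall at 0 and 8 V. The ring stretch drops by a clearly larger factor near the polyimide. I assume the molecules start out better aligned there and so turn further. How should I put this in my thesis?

Hold that sentence until you have normalised. The voltage alters the refractive index, which moves and distorts your focal volume differently near each wall. Your gap could be mostly optical, even if the alignment really does differ.

Your spectra already include 5CB's 625 cm⁻¹ band, which shares those optical changes but is insensitive to polarisation. Verify this by rotating the polarisation on a uniform, untwisted cell. In every spectrum, divide the ring stretch by that band, then recalculate the off/on ratios, including the reference's noise. If the walls now agree, your original gap was optical. A remaining gap supports different reorientation.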